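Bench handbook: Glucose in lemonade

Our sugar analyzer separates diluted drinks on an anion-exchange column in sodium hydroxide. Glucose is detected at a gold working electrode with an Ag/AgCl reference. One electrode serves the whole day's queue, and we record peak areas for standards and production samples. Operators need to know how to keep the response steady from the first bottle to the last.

1. Confirm the reacting metal, because it determines the cleaning. Where platinum supplies hydroxide and nickel oxidizes glucose, product seems to cling to oxidized nickel, calling for about −0.2 V for 60 s between scans. Our detector uses gold, so ordinary anodic cleaning applies.
2. Run the manufacturer's carbohydrate waveform, including its brief positive pulse, which helps clear adsorbed residues.
3. Keep its oxide-reduction step, because detection needs the gold surface restored.
4. Reinject a standard periodically to verify that sensitivity is holding.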